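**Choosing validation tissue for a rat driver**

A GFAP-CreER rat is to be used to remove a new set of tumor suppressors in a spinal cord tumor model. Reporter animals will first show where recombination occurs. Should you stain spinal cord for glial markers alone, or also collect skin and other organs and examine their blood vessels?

**Action:** Take the wider survey. One mouse GFAP-CreER line reaches rare skin endothelium, giving angiosarcoma after Pten/Trp53/Ptpn12 deletion but no vascular skin lesions after Pten/Trp53 deletion. In rats this is a risk to check, and glial staining cannot exclude it.

Induce reporters on the intended schedule, with uninduced and Cre-negative controls. Stain for CD31 with an antibody suited to rat tissue. Locate vessels first, then inspect them for reporter in confocal stacks across several sites and animals. If even a few endothelial cells show labeling absent from Cre-negative rats, treat them as a possible tumor source and schedule skin inspections and full necropsies.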